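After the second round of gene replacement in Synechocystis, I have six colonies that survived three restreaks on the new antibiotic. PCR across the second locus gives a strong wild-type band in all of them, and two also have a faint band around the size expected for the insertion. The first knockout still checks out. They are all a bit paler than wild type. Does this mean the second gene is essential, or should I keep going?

Keep going, because this doesn't yet show that the gene is essential. Synechocystis carries many chromosome copies, and three restreaks often aren't enough for segregation. PCR also favours the shorter wild-type product, so the insertion may be underrepresented.

1. Test all six with a cassette primer paired with a primer outside the homology arm, at both ends. This distinguishes true insertions from spontaneous resistance or integration elsewhere. Include wild-type and no-template controls.

2. Take confirmed clones, probably your two with faint bands, through another four to six single-colony restreaks, roughly doubling the new antibiotic each time while growth allows. Keep selection for the first knockout, and freeze the partial segregants now.

3. Grow them in low light, around 5 to 10 µmol photons/m²/s, and try parallel plates with 5 mM glucose if your strain tolerates it. Paleness could reflect antibiotic stress or either mutation, so compare with the single mutant.

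4. Follow segregation with primers inside the deleted region, or spanning the insertion site. Confirm that the wild-type band stays absent after a few passages without the new drug.

If wild-type copies persist, knock out the second gene in wild type. Segregation there suggests that the double mutant is the problem. Failure in both suggests essentiality under those conditions, best confirmed by achieving segregation with an extra copy at a neutral site.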